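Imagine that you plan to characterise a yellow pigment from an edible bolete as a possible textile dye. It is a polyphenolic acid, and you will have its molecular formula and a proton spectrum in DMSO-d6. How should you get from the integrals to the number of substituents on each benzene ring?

If the C–H integrals total less than the formula's hydrogens minus OH and COOH, add a few microlitres of D2O to the same tube, reacquire unchanged and recount, including broad peaks. A benzene ring's substituent count is six minus its protons, so each unseen ring proton creates a false substituent. Salvianolic acid O has an aromatic and an oxymethine proton that escape detection in DMSO-d6, then surface as broad singlets with D2O. A fungal acid could possibly hide some too. Visible protons therefore set only a ceiling on substitution, so assign the pigment's rings after its hydrogens add up.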